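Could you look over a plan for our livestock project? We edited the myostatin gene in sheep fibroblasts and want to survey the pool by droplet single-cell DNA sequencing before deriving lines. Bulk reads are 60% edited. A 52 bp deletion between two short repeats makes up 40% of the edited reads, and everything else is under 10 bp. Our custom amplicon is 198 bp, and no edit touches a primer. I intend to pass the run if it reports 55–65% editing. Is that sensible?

I would prepare for about 36%, so that window could fail a well-edited pool. Your deletion leaves a 146 bp product, below the roughly 170 bp at which recovery becomes suspect. Droplet assays can lose deletions over about 40 bp from short amplicons although both primers still bind.

1. Base your expectation on the small edits. Multiply the bulk rate by the share of edits that are not long deletions: 0.60 × 0.60 gives 36%. If the software excludes missed alleles, you would see nearer 47%, but choose cell numbers for the lower value.
2. Split one harvest between bulk sequencing and a small droplet run, and compare allele frequencies by indel length. Support for this effect is limited, so check it in your sheep cells.
3. If only the 52 bp allele falls short, search the raw reads and uncalled cells for its junction, and try a longer amplicon whose reads reach the cut. Meanwhile, distrust wild-type and heterozygous calls.
4. If that allele appears at its bulk frequency, restore your original window.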